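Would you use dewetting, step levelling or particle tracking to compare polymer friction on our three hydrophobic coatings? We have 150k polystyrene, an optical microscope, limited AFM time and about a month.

I would use dewetting. Hole growth is sensitive to interfacial friction, you can follow it optically, and 150k polystyrene is entangled enough to slip appreciably.

Spin films about 100 to 150 nm thick onto fresh mica, starting with roughly 2.5 to 3 wt% in toluene at 2000 to 3000 rpm. Pre-anneal them at about 130 °C for a few hours to reduce spin-coating stress, then float them onto the coatings. Split each parent film among all three so that thickness and history match.

Start at 140 °C on a covered hot stage, adjusting until holes grow to tens of microns within an hour, then keep that temperature for every coating. Record radius against time for about ten isolated holes per coating across three separate samples. If holes won't nucleate, prick the film with a fine needle. Discard the earliest growth, where elasticity and residual stress matter. Radius grows roughly linearly without slip and as time to the two-thirds power with strong slip, but fit both contributions rather than relying on the exponent.

Faster growth doesn't by itself mean lower friction, because the driving force also differs. Measure the receding polystyrene contact angle on each coating and correct for it, as water angles won't substitute. Spend your AFM time on those angles, film thickness and a few quenched rims at equal hole radius. An oscillating outer rim indicates weaker slip, while a monotonic decay indicates stronger slip. Allow a week for setup, two for measurements and one for AFM and repeats.

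Step levelling is better if a coating won't dewet or you care about friction under gentle flow, but it needs repeated AFM scans and a no-slip reference on bare silicon. It can give much smaller slip lengths than dewetting, probably because slow flow lets a few chains stay adsorbed, so don't mix methods in one ranking. On a smooth amorphous fluoropolymer, your polystyrene should still have a slip length of about 300 nm in levelling, enough to speed a 200 nm film five or sixfold, though other coatings may differ. I would skip particle tracking, since resolving flow near the wall in a hot melt needs specialised optics and would probably consume your month.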